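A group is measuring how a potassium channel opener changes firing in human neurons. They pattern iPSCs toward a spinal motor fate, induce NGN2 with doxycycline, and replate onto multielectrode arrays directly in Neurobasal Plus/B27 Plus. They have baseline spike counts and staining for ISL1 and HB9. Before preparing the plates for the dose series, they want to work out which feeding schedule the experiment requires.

Keep replating directly into Plus medium. The reasoning starts from what shapes a recorded neuron: its identity reflects both its patterning and the cues it meets just after induction. Early Plus exposure is a posterior cue. It follows that a conflict arises when the target is forebrain, which needs a first week in Neurobasal with retinoid-free B27. Here the target is spinal motor neurons, which are already posterior, so the delay has no anterior identity to protect. Feed as usual, and compare each well's firing after dosing with its baseline and with vehicle controls.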